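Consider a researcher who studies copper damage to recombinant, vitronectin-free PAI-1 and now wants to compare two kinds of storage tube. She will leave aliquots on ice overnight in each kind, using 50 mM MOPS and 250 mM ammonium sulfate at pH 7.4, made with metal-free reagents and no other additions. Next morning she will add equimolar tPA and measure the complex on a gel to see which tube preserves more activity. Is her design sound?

Yes, it is. You may remember that 250 mM ammonium sulfate can spoil a PAI-1 experiment. It does so when we challenge the free protein with copper, because it suppresses inactivation and makes a sensitive protein look resistant. For that job we use 100 mM.

Now look at what goes into these tubes. There is no copper, so there is no copper response to hide. She is simply handling the protein, and a stabilising high-salt buffer is the right choice for that. It is also the buffer in which she needs the tubes to perform.

She should fill several tubes of each kind from one batch, using the same volume and concentration, and measure a starting sample. After equal times on ice, she adds tPA, subtracts the gel background, and expresses each complex band relative to the starting value. She should keep the 250 mM buffer and choose the tube that preserves more activity, or the more convenient one if they differ by no more than the replicate scatter.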